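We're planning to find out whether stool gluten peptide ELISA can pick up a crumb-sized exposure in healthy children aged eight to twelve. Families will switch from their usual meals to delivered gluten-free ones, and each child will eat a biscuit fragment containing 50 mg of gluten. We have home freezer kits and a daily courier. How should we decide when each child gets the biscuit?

Best answer: You are looking for a tiny input just after stopping a much larger supply of the same substance. If the old supply drains away in episodes, no single quiet spell tells you that it has finished, and the next episode will look like a response to your test.

Ordinary meals provide grams of gluten daily. Start too soon, and last week's pasta may make the assay seem good at finding crumbs.

In adults, stools can be negative for several days after a gram dose and then turn positive a week or more after ingestion, at concentrations that 50 mg also gives. Such a positive can't be pinned on the newer exposure. The evidence is limited, and children's timing may differ, so treat the adult figures as a starting point.

Require both elapsed time and negative stools. Wait longer than a week, with fourteen days a prudent but unproven choice. Then collect every stool for three days after the biscuit, homogenising it and testing at least two portions. Randomise some children to a gluten-free fragment under the same entry rule and collection times. They should stay negative if the wait is adequate. If they don't, correct the group rate for that background and leave individual positives unattributed.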